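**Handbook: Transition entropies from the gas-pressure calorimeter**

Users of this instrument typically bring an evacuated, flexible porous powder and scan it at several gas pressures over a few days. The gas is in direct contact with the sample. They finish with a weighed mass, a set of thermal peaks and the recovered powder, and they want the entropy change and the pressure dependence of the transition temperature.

The usual analysis divides by the loaded mass and anchors the results to a fresh-powder scan, which assumes that the sample survived unchanged. Gas entering the pores can lastingly shift the transition by tens of kelvin and deactivate much of the powder within hours, far below published collapse thresholds.

1. Characterize fresh powder by calorimetry and diffraction across the transition. Note particle size and the untransformed fraction, because coarse crystals may be inactive from the start.

2. Use a non-penetrating fluid if you want the empty framework's properties, because gas can act as a guest.

3. Otherwise, expose fresh portions for increasing times and rescan at ambient pressure until the results level off, which may take about a day. Scan widely, because the peak may be faint and displaced.

4. **Treat the recovered powder as a new material.** Remeasure its ambient transition and repeat quantitative diffraction above and below it, because some may have become a dense, inactive polymorph that evacuation is unlikely to restore.

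5. Calculate f = 1 − w(dense) − w(untransformed), using fractions of total mass. Report ΔS(total), which predicts the instrument's signal, and ΔS(active) = ΔS(total)/f. The correction can be twofold or more. If some inactive material cannot be quantified, the corrected value is a lower bound.

6. Present the pressure data with the post-exposure ambient result, but fit dT/dp to pressurized points only, because venting probably releases some gas.

7. Check the slope against Δv/ΔS(active), where Δv is the specific volume change, and check isobaric heats against isothermal sweeps. Fading heat with a steady slope points to growing inactive mass.

8. Measure again before reuse, because the decline can continue.

This guidance rests on ZIF-4 in nitrogen, with gas retention inferred and reactivation untested. Let step 3 decide how much it matters for other pairs.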